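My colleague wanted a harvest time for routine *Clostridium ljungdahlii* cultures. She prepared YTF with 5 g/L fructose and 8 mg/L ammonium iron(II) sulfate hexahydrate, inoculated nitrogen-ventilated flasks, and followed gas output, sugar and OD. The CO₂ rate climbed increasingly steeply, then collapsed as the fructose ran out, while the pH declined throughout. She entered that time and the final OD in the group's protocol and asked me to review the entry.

Her reading is sound. Such figures understate what this organism can do when yeast extract and tryptone are its only iron sources. Growth then stalls, and the metabolic rate stays flat while the remaining sugar is consumed. Her recipe, however, already supplies about 20 µM iron(II), which suits this fructose concentration, and the rate rose right up to sugar depletion. That is ordinary carbon exhaustion, so there is no reason for a supplement screen. I approved the harvest time and OD as the working values for this recipe.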